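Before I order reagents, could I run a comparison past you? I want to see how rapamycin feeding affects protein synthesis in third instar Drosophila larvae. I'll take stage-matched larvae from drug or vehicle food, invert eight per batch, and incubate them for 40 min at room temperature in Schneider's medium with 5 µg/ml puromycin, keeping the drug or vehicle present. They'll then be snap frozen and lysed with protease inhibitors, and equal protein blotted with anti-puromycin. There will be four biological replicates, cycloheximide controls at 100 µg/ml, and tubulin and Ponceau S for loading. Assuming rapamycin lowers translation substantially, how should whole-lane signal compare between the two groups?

Puromycin is added to growing chains and releases them, so the smear reflects how much translation took place during those 40 minutes. The products are truncated, though, and the proteasome will clear some before you freeze the tissue. Could that distort the comparison? Both groups have the same labelling window, so a similar fractional loss drops out of the ratio. To hide a substantial fall in synthesis, rapamycin would have to make those peptides much more stable. TOR inhibition tends, if anything, to increase protein breakdown, which might slightly enlarge the difference but would not reverse it. I wouldn't add a proteasome inhibitor for this.

Keeping the drug present maintains inhibition during labelling, and cycloheximide should reduce the smear to near background. Quantify each whole lane in the linear range, subtract that background, and normalise to Ponceau S, with tubulin as a second check.

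The rapamycin lanes should show a clearly weaker smear than the vehicle lanes across most molecular weights, reflecting less protein synthesis per unit of total protein.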